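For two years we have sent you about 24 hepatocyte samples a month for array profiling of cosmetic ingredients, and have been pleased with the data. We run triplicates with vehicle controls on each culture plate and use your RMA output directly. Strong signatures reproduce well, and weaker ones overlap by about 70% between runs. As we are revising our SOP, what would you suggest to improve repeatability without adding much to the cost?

I would change very little, since 70% overlap is good for weak signatures, where genes near the cutoff drift on and off the list.

The cheapest gain is in analysis. Keep RMA, filter out unexpressed probe sets, and use limma with plate as a blocking factor, so treatments are compared with their own vehicle controls. RMA can leave intensity-dependent skew that blurs weak signatures, so check M-versus-A plots (log ratio against mean log intensity) before testing. Only if they tilt or bend, subtract per-array lowess curves fitted to one shared set of rank-invariant genes. Judge repeatability by fold change correlation among responsive genes and by pathway scores, which are steadier than list overlap.

In the SOP, reserve one hepatocyte lot and fix the seeding density, solvent concentration and dosing and harvest times. Avoid edge wells, randomize positions, and process treated samples alongside their controls.

If you can afford a few extra arrays, add vehicle replicates first, since every comparison uses them, then a low-dose reference compound to track drift.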